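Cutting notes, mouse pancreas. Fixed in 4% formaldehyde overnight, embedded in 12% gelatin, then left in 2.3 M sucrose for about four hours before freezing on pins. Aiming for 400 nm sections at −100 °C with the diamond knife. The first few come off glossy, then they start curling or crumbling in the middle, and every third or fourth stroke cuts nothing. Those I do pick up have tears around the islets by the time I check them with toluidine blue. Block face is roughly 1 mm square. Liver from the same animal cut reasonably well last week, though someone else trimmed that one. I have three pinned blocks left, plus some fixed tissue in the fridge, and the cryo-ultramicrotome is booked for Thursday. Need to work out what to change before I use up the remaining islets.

My best bet is incomplete sucrose infiltration, since glossy outer sections followed by crumbling centres suggest a poorly protected core. The large face and low temperature probably add to it. I'll change these in order:

- I'll infiltrate overnight. Today I'll cut the fridge tissue into cubes of 0.5 to 1 mm, embed them in gelatin and rotate them in 2.3 M sucrose at 4 °C. I can also thaw two pinned blocks in cold sucrose, reinfiltrate and refreeze them, keeping the third for comparison.
- I'll trim the face to about 0.3 by 0.4 mm, with clean, parallel edges. A smaller face lowers the cutting force, and trimming may be why the liver behaved. I'll locate an islet with toluidine blue first so I don't trim it away.
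- I'll cut warmer, starting at −80 °C, because 400 nm sections can be brittle at −100 °C. I'll go towards −70 °C if they crack, or colder if they compress.
- I'll tighten the pin, holder and knife, check the block is firmly attached, and allow 15 to 20 minutes to equilibrate, since movement causes skipped strokes. Then I'll cut steadily at about 1 mm/s, adjusting the ioniser and guiding curls with an eyelash.

On Thursday I'll start with last week's liver, if any remains, to check the knife and machine, then settle the conditions on exocrine tissue. A chalky centre that still crumbles when smaller and warmer points to infiltration. If sections look intact on the knife but torn on the slide, pickup is responsible. Pure sucrose can overstretch them, so I'll use a 1:1 mix of 2% methylcellulose and 2.3 M sucrose and collect before the drop freezes.

If the islets still tear, I'll try 200 to 250 nm, then postfix spare tissue in formaldehyde with 0.1 to 0.2% glutaraldehyde, provided my labelling tolerates it. Splenic-end tissue gets priority, as it tends to be richer in islets.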